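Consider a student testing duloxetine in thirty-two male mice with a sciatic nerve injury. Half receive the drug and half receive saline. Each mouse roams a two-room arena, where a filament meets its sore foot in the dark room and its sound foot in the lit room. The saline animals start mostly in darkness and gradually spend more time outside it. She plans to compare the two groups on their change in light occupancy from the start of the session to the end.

Should she go ahead? Yes. This task becomes misleading when you average over both sexes and the controls of one never acquire avoidance, leaving the drug nothing to reduce in those animals. Look at her cohort, though. Every mouse is male, and her controls plainly learn, so no second sex can be diluting the effect. She should subtract each mouse's first five-minute percentage from its last and report the difference between treatments with a confidence interval. After routine sedation and sensory checks, she can interpret that result as applying to males.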